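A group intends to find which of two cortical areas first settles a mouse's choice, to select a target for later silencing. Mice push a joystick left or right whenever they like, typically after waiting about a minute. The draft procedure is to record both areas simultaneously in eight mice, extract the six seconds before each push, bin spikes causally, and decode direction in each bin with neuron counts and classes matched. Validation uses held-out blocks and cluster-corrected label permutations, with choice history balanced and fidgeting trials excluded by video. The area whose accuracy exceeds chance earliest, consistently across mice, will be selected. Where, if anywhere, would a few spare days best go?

Suppose one area crosses chance four seconds before the push and the other at one second, in all eight mice. What could produce that besides the first area settling the choice? Causal bins prevent later spikes from leaking backwards. Balanced history and video exclusion deal with the previous push and visible preparation, while held-out blocks and corrected permutations make a fluke unlikely. I would believe the early information is real.

But these mice wait about a minute and move when they please. An area could carry a slowly wandering preference that tilts the eventual choice without fixing it. Sorting trials by the final push and looking backwards would reveal that preference as perhaps 58% accuracy, seconds early, even if it often reversed and the other area made the commitment. That would replicate across mice, and matching neuron counts would leave it intact.

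Now suppose the order flips, or the areas tie. A cleaner signal reaches significance sooner even with identical timing, and a preference already present six seconds out would pin both onsets to the window's edge. An area that decides abruptly just before movement would lose this contest despite being the desired target. So none of these outcomes identifies where the choice becomes settled, and more mice would only sharpen the same ambiguous number.

What separates leaning from commitment is what happens next. A leaning can fade or switch sides, whereas a committed state should be followed reliably by the matching push. The evidence for that lies mostly in the waiting periods they plan to discard.

I would spend the spare days building a forward analysis of the continuous recordings. Run each area's decoder through entire held-out waits, mark entries into strong left or right states, and count how often these end in the matching push without fading or reversing. If one area consistently reaches such a dependable state first, select it, even if its accuracy exceeds chance later. If neither leads, the recordings have not chosen a target, and the silencing should include both.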